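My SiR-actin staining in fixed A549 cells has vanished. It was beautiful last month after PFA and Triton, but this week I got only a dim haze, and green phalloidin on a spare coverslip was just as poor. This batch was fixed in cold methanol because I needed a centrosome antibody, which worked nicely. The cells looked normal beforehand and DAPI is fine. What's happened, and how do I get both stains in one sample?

The methanol is almost certainly responsible. It disrupts the native structure of F-actin that both phalloidin and SiR-actin need for binding, while DNA and many centrosomal epitopes stain well. Two probes failing together fits this, so your SiR-actin is probably fine. Restaining or postfixing those coverslips won't restore binding, although an actin antibody may rescue them.

I'd try these in order:

1. Test your centrosome antibody after PFA. Fix in 4% PFA for 10 minutes at room temperature, permeabilise in 0.2 to 0.5% Triton for 10 minutes and block in 3% BSA. Incubate with the primary overnight at 4°C, then add phalloidin or SiR-actin at last month's concentration with the secondary.
2. If the centrosomes are faint or lost in background, extract before fixing. Give the cells 30 to 60 seconds in 0.1% Triton in warm PHEM or another cytoskeleton buffer, then add PFA straight away. This removes the soluble protein that obscures centrosomes, although delicate actin structures may suffer.
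3. If the antibody really needs methanol, keep that fixation and use a beta-actin antibody validated for it, raised in a different species from your centrosome antibody. Expect more diffuse background and less crisp fibres, because it also detects unpolymerised actin.
4. If fine actin detail matters, stay with PFA and change the centrosome marker. Pericentrin antibodies generally work well after PFA, whereas gamma-tubulin and centrin are often better after methanol. This is the most dependable route if you only need to locate centrosomes.

You can settle it in one run with three coverslips from the same plating: PFA, extraction followed by PFA, and methanol. Stain all three with the centrosome antibody and phalloidin, using the methanol one as your reference for true centrosome signal. Choose methanol-free formaldehyde, since formalin usually contains some methanol, and take a short z-stack, because centrosomes often sit above the stress fibres and are easily missed in one plane.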